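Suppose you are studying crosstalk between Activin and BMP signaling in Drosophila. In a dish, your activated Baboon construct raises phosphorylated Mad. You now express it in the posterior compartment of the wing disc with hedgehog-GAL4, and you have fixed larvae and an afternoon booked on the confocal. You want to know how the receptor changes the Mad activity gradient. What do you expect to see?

Most people expect a brighter posterior or no change. But it may get darker, because this tissue, unlike unstimulated cells, has a signal to lose.

First, list what the pathways share. Baboon and the BMP receptor Thickveins both need Punt, and you have left Punt at its native level.

Second, and this matters most, write down that observed signal equals remaining endogenous signal plus direct output. Excess Baboon can reduce the first term, probably by taking Punt. Its preferred substrate, dSmad2, keeps the second small. So predict a decrease, unless expression is weak, Punt is plentiful, or dSmad2 is scarce.

Third, map the driver with a marker. Look for loss where the gradient normally peaks and for gain where it fades. Anterior staining shows that the antibody worked, and Thickveins knockdown gives you a reference for loss.

Fourth, test titration by co-expressing Punt, with Punt alone as the control. If Punt was limiting, signal should return, and it may overshoot across the compartment.

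Fifth, test substrate competition by depleting dSmad2 with and without activated Baboon. Look for a rise that needs both changes. Use RNAi or a protein null, since a missense protein might still compete.

Sixth, knock down Thickveins in that combination. Signal that persists supports direct phosphorylation by Baboon.

Seventh, examine baboon mutants. Expect a nearly normal gradient, because what an overloaded receptor does need not be its everyday job.

Keep in mind that the evidence for suppression is limited and qualitative, so quantify your own discs and try another driver. Titration is also an inference, since added Punt could just boost Baboon. And assess each stage separately, because an adult wing defect may require Mad even when larval staining is reduced.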